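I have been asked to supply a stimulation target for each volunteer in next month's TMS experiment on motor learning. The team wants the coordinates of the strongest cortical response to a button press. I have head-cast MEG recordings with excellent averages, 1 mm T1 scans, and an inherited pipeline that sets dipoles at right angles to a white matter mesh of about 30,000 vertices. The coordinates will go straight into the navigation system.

My targets are source peaks, and those can move by around a centimeter with the assumed dipole directions. I need to settle the directions first.

I could restore the dense mesh's normals or average them locally, but that buys about 10° of rotation when MEG needs roughly 15° to notice. Joining the white surface to the pial surface changes directions by about 25° and lets columns cross the boundary at a slant. That is where I can expect a better fit.

So I will decimate the white mesh by removing vertices, keep the identical pial vertices, and share the triangulation. At each white position w, with pial partner p, I will use (p − w)/‖p − w‖ and rebuild the lead fields. Then I will invert each person's data both ways, treating a free energy difference beyond 3 in either direction as meaningful.

I will send the better model's peak along with its distance from the alternative. The evidence behind this is thin, and fit is not anatomical proof, so I will flag large disagreements.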